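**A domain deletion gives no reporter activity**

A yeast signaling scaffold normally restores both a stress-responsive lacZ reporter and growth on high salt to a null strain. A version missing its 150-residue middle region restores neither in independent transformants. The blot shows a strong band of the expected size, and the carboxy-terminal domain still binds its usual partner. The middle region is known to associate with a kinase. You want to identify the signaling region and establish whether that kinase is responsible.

**Possible causes.** You may have removed the active element. You may also have disabled an intact one nearby, shortened a necessary linker or mislocalized the protein. A strong band and a functioning distant domain cannot distinguish these. How often large deletions mislead is unclear, so check your own construct and meanwhile describe it simply as inactive.

**Procedure.**

1. Build nested amino- and carboxy-terminal truncations from the same parent sequence, and identify the shortest that signals. Tag them, because your antibody may miss short pieces. Signaling without the middle region proves that region nonessential.

2. Delete successive blocks of 10 to 25 residues across the middle region and the sequence on both sides. Skip nothing, and subdivide blocks whose removal impairs signaling.

3. Calculate retained activity as (mutant − empty vector)/(wild type − empty vector), using cultures assayed together. Compare low values with replicate variation before calling them zero.

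4. Compare blocks with fragments. An essential block within the middle region supports that region. When the only essential block lies alongside it, and a fragment containing that block signals alone, reassign the activity. When no block is essential, use further fragments to investigate redundancy, spacing or folding.

5. Restore the original length at each essential block with scrambled or unrelated residues, particularly between domains. Do this even if every deletion across a linker fails. Recovery marks a probable spacer, and failure suggests a sequence requirement. Score the reporter and growth independently, since their requirements may differ.

6. Only now compare the kinase's binding site with your map. Test several small mutations affecting different contacts, preferably confirming lost association in yeast. Signaling that outlasts binding argues against this kinase, but leaves the real partner unknown.

**When to stop.** Accept the location once replacements have been tested and the block required in the whole scaffold falls inside the shortest active fragment. Confirm that the fragment retains the scaffold's specificity. If the region is a compact fold, use surface substitutions instead, because even small deletions may destroy its structure.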